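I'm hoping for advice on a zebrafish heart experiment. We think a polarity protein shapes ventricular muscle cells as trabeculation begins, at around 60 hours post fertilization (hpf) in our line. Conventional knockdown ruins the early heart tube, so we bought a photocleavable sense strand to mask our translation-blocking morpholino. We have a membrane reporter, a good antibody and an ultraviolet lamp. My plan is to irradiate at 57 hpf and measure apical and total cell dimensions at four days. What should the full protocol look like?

Change the irradiation time first, from 57 hpf to about 38 hpf. After exposure, the morpholino has to come free and bind its target, and the existing protein has to disappear. This can take most of a day, so your schedule could give normal hearts even if the protein is essential.

1. Use uncaging time = event onset − lead time, starting with a 22-hour lead. The guide is polarity proteins in photoreceptors, where a 52 hpf onset means irradiating near 30 hpf and a ten-hour lead achieves little. You will be exposing hearts during development that you want to spare, but residual protein will probably support them for a while.

2. Anneal morpholino and sense strand at about 1:1. Calibrate the lamp by irradiating at 5 hpf, which should reproduce your conventional knockdown. You may need up to about 20 minutes rather than 5–10.

3. Pilot 32, 38, 44 and 50 hpf. Take the latest time that gives a robust cell phenotype in a properly formed heart. Stain at 60 hpf, and distrust any negative result if the protein is still there.

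4. Raise injected, unirradiated siblings all the way to fixation, since the cage can leak over several days.

5. Confirm that the muscle cells are present and differentiated, and report their numbers beside the shape measurements. Knockdown can cost you cells as well as alter them.

6. If you need to intervene close to 60 hpf, use a direct inhibitor of the protein, if one exists. It can work when late uncaging fails, because it does not wait for decay.

The 22-hour figure comes from limited evidence in the retina, and protein decay is its likely explanation rather than a proven one. A short-lived protein, or one not yet expressed at exposure, may need much less time, so let your pilot and staining decide.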